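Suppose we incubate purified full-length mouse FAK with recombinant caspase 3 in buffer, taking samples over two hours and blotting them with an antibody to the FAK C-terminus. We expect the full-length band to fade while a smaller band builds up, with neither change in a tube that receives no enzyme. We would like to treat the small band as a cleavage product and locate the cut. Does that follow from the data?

The tube holds purified proteins, with nothing to transcribe or translate a gene. To see why that settles it, write down how a small band can grow:

Change in small protein = production by cleavage + new synthesis − removal.

A blot shows only the net result. In etoposide-treated mouse embryonic fibroblasts, synthesis supplies the 40 kDa band. Those cells make FRNK, which matches FAK's C-terminus, from its own transcript while FAK falls separately. With living cells, we would therefore ask whether the band still appears when FAK is absent and the internal transcription unit is intact.

In this reaction, however, the synthesis term is zero. Any small protein carried through purification would already show at time zero and could not increase. Growth must therefore come from cleavage, and the enzyme-free tube ties that cleavage to the added caspase.

Read the band as a FAK fragment. Scale up the digest, identify the fragment's new N-terminus by Edman sequencing or mass spectrometry, and confirm the site by mutating the aspartate just before it and repeating the digest.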